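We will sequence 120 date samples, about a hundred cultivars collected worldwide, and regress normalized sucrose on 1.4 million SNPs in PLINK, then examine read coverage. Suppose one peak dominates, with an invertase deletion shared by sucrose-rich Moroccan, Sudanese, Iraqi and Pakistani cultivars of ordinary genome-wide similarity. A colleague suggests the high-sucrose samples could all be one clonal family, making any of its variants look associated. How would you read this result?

The telling detail is that the deletion carriers have ordinary genome-wide similarity. Date palms are propagated by offshoots, so one clone can travel under several names, but clones would be nearly identical across 1.4 million SNPs, and close relatives would also stand out. A single family driving the association would raise peaks on many chromosomes, wherever it carried distinctive variants. Here, one peak dominates, and the carriers come from four widely separated countries, so the clonal explanation does not fit.

I would read this as strong evidence for a major sucrose locus. The deletion is the leading causal candidate, because less invertase would leave more sucrose unhydrolysed to glucose and fructose during ripening.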